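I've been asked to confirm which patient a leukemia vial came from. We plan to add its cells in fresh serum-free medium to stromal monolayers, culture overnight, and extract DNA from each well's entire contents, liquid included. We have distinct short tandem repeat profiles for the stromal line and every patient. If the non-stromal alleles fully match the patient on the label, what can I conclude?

New cells will be settling on an attached layer, and any measurement that needs that layer flat is vulnerable if it comes loose. Primary leukemia cells in fresh medium can indeed detach stroma, for unknown reasons, leaving clumps that ruin image counts. It could happen in my wells.

But to mislead me, it would have to change what I measure. I am collecting everything, and a cell has the same alleles whether it is attached, floating or buried in a clump. Detachment cannot create a match to a patient.

I'll use fresh medium as planned and run the ordinary extraction blank and reference profiles. A full match will support the conclusion that the vial is correctly labelled.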